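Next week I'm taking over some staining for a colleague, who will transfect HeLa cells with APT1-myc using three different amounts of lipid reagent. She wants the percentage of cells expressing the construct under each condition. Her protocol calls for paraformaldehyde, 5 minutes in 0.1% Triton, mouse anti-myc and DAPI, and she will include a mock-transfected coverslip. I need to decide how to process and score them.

Setting one threshold for myc-positive cells matters most, since all three percentages depend on it. I'll take it from the mock-transfected coverslip and hold exposure and gain constant throughout.

Seeing APT1 and Triton together does remind me that ordinary staining can miss this protein, and that some labs detect it only after SDS and heat. But that concerns finding the cell's endogenous APT1 with an antibody against the protein itself. My antibody recognizes myc on an overexpressed construct, and all I need from each cell is a yes or a no. Endogenous APT1 plays no part in the count, so her protocol suits the job.

I'll fix, permeabilize, block and stain as written. To avoid favoring bright patches, I'll choose fields in the DAPI channel before looking at myc. For each condition I'll count a few hundred cells, divide the number above threshold by the number of nuclei, and multiply by 100. Then I'll send her the three percentages, with a representative field for each.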